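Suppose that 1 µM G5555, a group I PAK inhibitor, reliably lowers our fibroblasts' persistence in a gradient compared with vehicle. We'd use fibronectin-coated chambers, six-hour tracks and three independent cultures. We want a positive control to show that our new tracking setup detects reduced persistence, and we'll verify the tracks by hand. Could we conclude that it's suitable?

Whenever a drug leaves its target in place, the phenotype may come from what the inactive protein still binds. Inhibited PAK probably scaffolds extra PI3K signalling in fibroblasts, so lost persistence can overstate the need for catalysis. That varies among labs, and anyone claiming such a need should check phospho-AKT, cortactin rings and rescue by PI3K co-inhibition.

The mistake, however, requires a claim about mechanism, and you only need cells that travel less directly. Excess PI3K signalling may well contribute, but the paths are just as crooked either way.

So yes, it would be suitable. Keep the dose, timing and track duration fixed, and run it beside vehicle as your positive control.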